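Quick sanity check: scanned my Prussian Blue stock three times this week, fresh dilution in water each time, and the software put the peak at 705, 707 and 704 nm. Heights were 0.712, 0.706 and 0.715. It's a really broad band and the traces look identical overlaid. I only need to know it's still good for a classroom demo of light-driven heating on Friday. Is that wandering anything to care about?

No, your stock is fine for Friday. On such a broad band, tiny amounts of noise move the software's chosen maximum by a few nanometers, and your heights agree to about 1%, which is good for separate dilutions.

Give the bottle a swirl before use, and illuminate an equal volume of plain water the same way so the class can see how much heating comes from the particles.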